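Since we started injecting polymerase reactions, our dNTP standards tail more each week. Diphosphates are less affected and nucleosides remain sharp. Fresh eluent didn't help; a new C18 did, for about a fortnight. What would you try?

I'd suspect metal buildup on the column, probably magnesium from the reactions, since tailing tracks phosphate count and spares nucleosides.

- Wash with 5% acetonitrile, then 20–30 mL of 50 mM EDTA, pH 8.0, at low flow, to waste (for a 150 × 4.6 mm column rated to pH 8, otherwise use pH 7). Rinse with 30 mL of 5% acetonitrile before strong organic solvent, which precipitates EDTA. Sharper dNTPs after re-equilibration support the diagnosis.
- Quench future reactions with EDTA at twice the magnesium concentration, and run a blank to locate its peak.
- Remove polymerase and large DNA with a 10 kDa spin filter, since fouling is the next suspect, and fit a replaceable guard.

If tailing returns, try 0.1 mM EDTA in the eluent for UV work, or a column with metal-free hardware. Track the dNTP tailing factor daily and schedule washes before it affects results, perhaps weekly at first.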